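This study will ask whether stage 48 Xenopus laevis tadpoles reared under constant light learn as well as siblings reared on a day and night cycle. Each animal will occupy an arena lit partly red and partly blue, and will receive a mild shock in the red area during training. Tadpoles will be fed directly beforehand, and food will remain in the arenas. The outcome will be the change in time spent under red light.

Feeding is fixed in advance because the right schedule depends on the assay. In tests of following a rotating pattern, satiated tadpoles of this stage often swim too little for their direction to be scored, and 24 hours without food is a workable preparation. The present task is learned avoidance of red light, in which fed tadpoles learn and hungry ones fail to. Both observations come from working with the animals rather than from controlled comparisons, and the reason for the learning failure is unsettled. Whatever that reason is, the proposed feeding is right for this task.

Data will be collected and analyzed in the following order.

1. Both rearing groups will be matched for stage and fed directly before training. Every arena will contain the same amount of food throughout.
2. Each tadpole will first be tracked without shock to obtain its starting fraction of time under red light.
3. Both groups will receive identical training, side by side and at the same time of day, with arena positions assigned at random.
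4. Each tadpole will then be tracked again without shock, so that the score reflects learned avoidance rather than immediate escape.
5. The learning score will be the fraction of time in red before training minus the fraction afterward. Positive values will indicate increased avoidance.
6. Records will be excluded only under rules set beforehand, such as tracking loss or failed shock delivery, and exclusions will be reported for each group.
7. The main result will be the difference in mean learning score between rearing groups, with a 95% confidence interval that accounts for shared clutches and tanks.

No fasting period will be added. All animals will be trained fed, with food available, as proposed.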